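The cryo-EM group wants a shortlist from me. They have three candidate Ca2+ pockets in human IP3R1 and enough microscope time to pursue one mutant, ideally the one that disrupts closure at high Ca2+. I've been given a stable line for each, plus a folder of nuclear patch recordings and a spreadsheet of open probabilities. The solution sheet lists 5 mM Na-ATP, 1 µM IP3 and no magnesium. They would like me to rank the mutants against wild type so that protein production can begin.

I should rank these on fresh recordings at 100 µM ATP and treat 5 mM as the second condition. Free ATP sets the receptor's Ca2+ sensitivity, with a half-maximal effect near 150 µM, so everything in the folder was collected at saturation. A mutant in the right pocket could look perfectly normal there, and I might send them off to purify the wrong protein. Altering IP3 would leave that blind spot in place.

First come the solutions. I'll keep them Mg-free with 1 µM IP3 and drop Na-ATP to 100 µM. That removes much of the Ca2+ buffering, so I'll pick an appropriate chelator, redo the calculations and measure free Ca2+ at both ATP levels.

Next I'll map wild type at 0.05, 0.2, 1, 10, 30, 100 and 300 µM Ca2+. I expect a peak of similar height, moved into the low micromolar range. The useful points will therefore lie well beyond 10 µM, and I'll add higher ones if the decline is incomplete. Each mutant then gets the whole series, with extra patches along that decline.

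After that I'll collect matching curves at 5 mM ATP, retest any difference with 10 µM IP3, and check that no mutant opens when IP3 is left out.

For the ranking, I'll fit the upstroke and downstroke independently using Po = A2 + (A1 − A2)/(1 + ([Ca2+]/K)^p). A1 and A2 are the limiting open probabilities, K is the halfway concentration and p is the steepness. My best candidate will activate like wild type yet remain more open on the downstroke. I'd also like to see spontaneous or slowly fading puffs, or greater agonist sensitivity, in expression-matched cells.

I must tell the group that the basis for this is narrow, amounting to one site and two ATP levels, with the mechanism unsettled. Our pockets may differ, and the paired curves will show which ones depend on ATP.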